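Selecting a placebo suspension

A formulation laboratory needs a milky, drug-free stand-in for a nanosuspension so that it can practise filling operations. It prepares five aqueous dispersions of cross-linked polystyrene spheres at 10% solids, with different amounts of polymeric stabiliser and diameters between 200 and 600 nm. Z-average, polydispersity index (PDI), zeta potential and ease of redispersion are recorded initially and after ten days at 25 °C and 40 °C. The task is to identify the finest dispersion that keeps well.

The choice of stability test follows from the ways in which the particles can change. In a concentrated suspension of an appreciably soluble crystalline drug, the finest particles dissolve preferentially and supply growing crystals, especially in warm storage. A few large needles may settle or escape sampling while light scattering continues to report a steady size. Such suspensions need microscopy before they are ranked.

Here the particles are cross-linked polystyrene. They are covalent networks that neither dissolve in water nor recrystallise, and no drug is present to form needles. The relevant failures are aggregation and caking, so the customary measurements are suitable and the selection proceeds as follows.

1. Set acceptance limits for size change, PDI and redispersion effort according to the needs of the filling operation.
2. Redisperse every vial with the same procedure, recording the number of inversions required and any remaining sediment. Avoid sonication, which could break up the aggregates being sought.
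3. Dilute each sample in the same filtered medium, equilibrate it to the measurement temperature and obtain three readings of Z-average and PDI.
4. Calculate the relative change, (d₁₀ − d₀)/d₀, where d₀ and d₁₀ are the initial and ten-day diameters. Treat the two storage temperatures separately, and judge small differences against measurement repeatability.
5. Compare zeta potentials at matched pH and ionic strength. A modest value need not disqualify a dispersion protected by a polymer layer, provided that its size holds steady.
6. Discard candidates outside the limits, select the finest of those left, and confirm its behaviour in an independent preparation.

If the smallest spheres also show the least change and redisperse readily, they are the proper choice. The conclusion covers this placebo over the period tested. Longer use requires further time points, and the active product needs its own assessment.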